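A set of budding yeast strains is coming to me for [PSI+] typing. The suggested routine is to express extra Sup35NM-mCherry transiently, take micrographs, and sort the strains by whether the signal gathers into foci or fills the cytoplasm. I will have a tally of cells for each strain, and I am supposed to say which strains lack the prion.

What would a strain that has the prion look like in this routine? Usually it would look diffuse, just like one that lacks it. That is how overexpressed Sup35NM-mCherry behaves, even though it is active in suppression and toxicity assays. An occasional strain does give red foci fairly often, but seeing one wouldn't vouch for the others.

So I'll type with Sup35NM-GFP. I want known [PSI+] and [psi-][pin-] cells in the same session, with the same plasmid and induction, and ideally the same background. I'll compare the share of cells with foci in each unknown against those two. Should the positive look smooth, I'll stop and check both the induction and the stock.

I also want [psi-][PIN+] cells, because overexpression can create aggregates there, and new dots could pass for old ones. For independent confirmation, I'll take uninduced cells with a suitable nonsense marker and look for suppression that vanishes after three passages on 4 mM guanidine hydrochloride.

Any strain that arrives labelled [psi-] on mCherry evidence alone goes through the GFP test too.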